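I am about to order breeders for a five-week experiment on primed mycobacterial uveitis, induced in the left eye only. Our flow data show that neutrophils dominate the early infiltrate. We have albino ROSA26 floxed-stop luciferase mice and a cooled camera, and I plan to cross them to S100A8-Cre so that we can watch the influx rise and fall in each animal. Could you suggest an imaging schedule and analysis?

A camera aimed at a living mouse's eye also collects light from the surrounding tissue, and that background is high and shifts between sessions. A driver is therefore useful only if it gives contrast in the intact animal.

For that reason, order LysM-Cre (Lyz2-Cre). S100A8-Cre is nominally more specific, but it can show no reliable difference between eyes even when neutrophils dominate. Glowing skin may mask the eye, although the cause is untested. The evidence for this ranking is thin, so run these steps as a pilot before breeding the full cohort.

1. Keep the cross albino if possible, and include sham-injected mice. Image before induction, excluding animals whose ocular signal is over two standard deviations from their genotype's mean.
2. Schedule sessions around the expected peak on day 2, then through resolution at about five weeks.
3. Inject luciferin from a single aliquoted batch ten minutes before each session. Dilate the pupils with phenylephrine, and cover the ears and snout.
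4. Average three or four exposures, starting at three minutes each and adjusting for brightness. Expect repeats to differ by up to about a fifth.
5. Measure both eyes and the fur on top of the head. For every session, calculate D = (inflamed eye flux − fellow eye flux) / fur flux. Raw change from baseline overstates inflammation because the whole head can brighten severalfold.
6. Check that D exceeds baseline and sham values and follows your flow cytometry time course. Confirm uveitis by optical coherence tomography.
7. If diseased eyes lack contrast, image the excised globes with periocular tissue removed. A difference that appears only then suggests masking.

LysM-Cre marks myeloid cells broadly, so keep measuring the neutrophil share by flow. D is relative, is not calibrated to cell counts, and cannot separate inflammation inside the eye from inflammation around it.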